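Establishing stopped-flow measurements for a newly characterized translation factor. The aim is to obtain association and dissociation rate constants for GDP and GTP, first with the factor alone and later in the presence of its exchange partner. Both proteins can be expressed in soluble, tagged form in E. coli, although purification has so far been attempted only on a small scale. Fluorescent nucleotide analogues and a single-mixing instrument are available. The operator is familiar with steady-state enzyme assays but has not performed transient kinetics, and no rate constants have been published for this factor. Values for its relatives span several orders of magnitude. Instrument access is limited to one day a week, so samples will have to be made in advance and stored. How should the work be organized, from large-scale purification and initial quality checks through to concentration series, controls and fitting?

Make one large, well-characterized batch of each protein, and spend the first instrument day finding the timescales. Start with mant-GDP dissociation, the easiest measurement to interpret.

1. Purify by affinity, tag cleavage and gel filtration, aiming for 10 to 20 mg each. Try 50 mM HEPES pH 7.5, 100 mM KCl, 5 mM MgCl₂ and 1 mM DTT as the final buffer.
2. Measure bound nucleotide by HPLC, since retained GDP distorts association kinetics. Strip it with EDTA and gel filtration, then restore magnesium. If it persists, try purifying without magnesium, which usually stabilizes binding, until gel filtration. Early washes with 1 M NaCl may also help, but check nucleotide content and stability on a small scale first. Check GTP stocks for GDP and test for hydrolysis.
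3. Snap-freeze single-use aliquots, and compare binding before and after thawing. Repeat one reference reaction weekly.
4. Work at 25 °C, exciting near 355 nm (or 290 nm for tryptophan FRET) with a 400 nm long-pass emission filter. Average five or more shots, and record concentrations after the twofold mixing dilution.
5. For dissociation, mix about 0.5 µM labelled complex with at least 100-fold excess unlabelled nucleotide, confirming that doubling the chase changes nothing. Move reactions lasting many minutes to a fluorimeter.
6. For association, mix 0.1 to 0.2 µM nucleotide-free factor with six concentrations spanning roughly 2 to 20 µM mant-nucleotide, recording at least five half-lives.
7. Fit single exponentials and inspect residuals. Observed rate against concentration gives kon as the slope and koff as the intercept, though the chase measures koff better. Curvature suggests two-step binding.
8. Repeat the chase with roughly 1 to 20 µM partner to obtain the maximal release rate and half-saturating concentration, then measure association with the preformed complex.

Include buffer, protein-free and photobleaching controls, plus competition with unlabelled nucleotide to assess the label's effect. If traces are biphasic, try mant-deoxynucleotides before complicating the model, since ordinary mant-nucleotides are isomer mixtures. If the empty factor is unstable, store it with GDP and strip just before use, or estimate kon from koff and an independently measured Kd.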